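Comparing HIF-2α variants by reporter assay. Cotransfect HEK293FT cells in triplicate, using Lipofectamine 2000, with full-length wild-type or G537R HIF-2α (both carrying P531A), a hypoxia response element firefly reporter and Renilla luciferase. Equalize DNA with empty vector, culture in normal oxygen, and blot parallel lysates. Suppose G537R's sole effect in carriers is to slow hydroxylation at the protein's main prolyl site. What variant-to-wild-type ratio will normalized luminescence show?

In normal oxygen, prolyl hydroxylases modify HIF-2α chiefly at Pro531, allowing VHL to bind and send the protein for degradation. A nearby substitution that slows this reaction lets more HIF-2α survive and drive the firefly reporter. However, P531A replaces that proline with alanine, so neither construct can be hydroxylated there. The only step that G537R is assumed to affect has already been removed from both.

The ratio of variant to wild type will therefore be about 1, within transfection scatter. Both constructs should activate the reporter well above empty vector and give similar bands on the blot. Hydroxylation at Pro405 and at the C-terminal asparagine can still occur, but will restrain them equally.

This result would not mean that G537R is harmless in carriers. To see its effect, compare wild type and G537R with Pro531 intact, using low plasmid doses so that the degradation machinery is not overwhelmed. G537R should then give more protein and a ratio above 1. Keep the P531A pair as a control in which that difference should disappear.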